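Skimming the statement that BaEV-coated gene vectors use "ASCT1 or ASCT2", one might take the two receptors for equals. In fact, human cells with only the first admit very little vector. Doses established on ordinary cells owe their success mainly to the second, and promise far too much.

Mouse testing offers a companion. Drugs against anxiety are screened by whether they reduce marble burying, but a mother with her litter scarcely buries at all, so the customary baseline promises an effect that cannot be seen. In each case, a number describing one population is mistaken for a constant.

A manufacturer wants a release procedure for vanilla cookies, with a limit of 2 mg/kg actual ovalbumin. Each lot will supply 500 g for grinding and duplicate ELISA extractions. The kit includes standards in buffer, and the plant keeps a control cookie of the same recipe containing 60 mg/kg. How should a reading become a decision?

Neither calibrant belongs to the population being judged, and either would lend the samples its own behaviour. The standards were never baked, while the control, our counterpart of the ordinary cells and mice, has thirty times the permitted egg. Recovery from cookies can sink from about 80% at that level to about 35% at 3 mg/kg. This is an unexplained observation from one kit and recipe, but it warns that results could be twofold low and failing lots shipped.

The procedure needs recovery measured at the decision level. Incorporate egg before baking to give 0, 1, 2, 4 and 10 mg/kg in the finished product. Extract each several times with the lots, and interpolate between reference readings. Verify the curve with an independently made 2 mg/kg cookie, and release a lot only if it reads below that cookie by more than the measurement uncertainty.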